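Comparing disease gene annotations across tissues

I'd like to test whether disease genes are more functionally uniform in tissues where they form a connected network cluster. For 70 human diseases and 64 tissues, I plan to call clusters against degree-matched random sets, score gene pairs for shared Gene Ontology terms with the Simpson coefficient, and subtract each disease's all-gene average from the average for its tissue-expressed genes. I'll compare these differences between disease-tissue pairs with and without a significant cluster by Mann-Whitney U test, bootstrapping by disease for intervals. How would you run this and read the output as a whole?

The Simpson coefficient divides shared terms by the smaller annotation set, so a sparsely annotated gene can score highly through one generic term. Could that create the difference? The same measure scores both groups and each disease's baseline, so the distortion would have to concentrate in clustered subsets. Once root terms and generic protein binding are removed, it is more likely to alter the magnitude than the direction. Repeating the calculation with Jaccard is a cheap check.

A second concern is that interacting proteins tend to share annotations. That is largely the biological association under test, and becomes circular only where annotations were inferred from the interactions themselves. Excluding those evidence codes addresses it, and much pathway annotation should remain.

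The analysis can run as planned, separately for each ontology. Clusters should be called with FDR correction, and the same minimum number of annotated genes required in both groups. Each bootstrap draw should carry all of a disease's tissues together. Those intervals deserve more weight than the Mann-Whitney P value, which treats overlapping gene sets as independent. The useful outputs are both group medians, their difference, and U divided by the product of the group sizes.

The likeliest result is a positive shift for clustered pairs, with unclustered pairs nearer zero and considerable overlap. A between-group interval above zero, with a consistent direction across ontologies, supports greater functional uniformity where disease genes cluster. Equal increases in both groups would point to tissue expression alone. The finding is an association and does not by itself identify where a disease acts.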